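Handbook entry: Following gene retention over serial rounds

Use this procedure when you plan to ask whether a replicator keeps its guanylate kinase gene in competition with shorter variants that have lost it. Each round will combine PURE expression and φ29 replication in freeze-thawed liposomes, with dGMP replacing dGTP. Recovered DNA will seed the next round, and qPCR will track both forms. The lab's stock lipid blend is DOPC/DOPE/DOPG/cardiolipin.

Most people would first load the stock blend sparsely. However, producers support substantial copying of deletion variants even in separately loaded liposomes, which weakens selection for the gene.

1. Use DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25/8.5/1.5/30 mol%. Cholesterol about doubles the producers' single-round amplification advantage when separate preparations are mixed 1:1.
2. Coat new beads each round, because more than two days at −20 °C can impair reactions made with cholesterol-containing beads.
3. Expect deletion variants to keep amplifying, since the benefit is only partly confined. Record each form's final-to-initial copy ratio in every round.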